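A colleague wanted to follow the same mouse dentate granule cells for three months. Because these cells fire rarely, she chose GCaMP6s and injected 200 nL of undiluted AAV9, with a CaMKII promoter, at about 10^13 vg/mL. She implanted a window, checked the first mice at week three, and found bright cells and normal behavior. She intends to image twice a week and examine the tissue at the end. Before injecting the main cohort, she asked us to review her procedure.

The indicator and dose should change before she continues. Granule cells gate excitation entering the hippocampus, and strong viral expression of GCaMP6s or jGCaMP8s makes generalized seizures a real risk. GCaMP6s raises the cells' excitability, possibly by buffering calcium. Seizures typically cluster six to eight weeks after injection and then mostly subside, so her early and final checks could both look normal. Avoiding this matters more than catching every small transient.

1. Switch to GCaMP6f, which rarely causes seizures when delivered comparably, and accept missing more small events. A different promoter is no guarantee, since synapsin-driven constructs can also cause seizures.
2. Pilot a dilution series for the full three months, with the implant, and choose the lowest dose that gives usable signals. This is essential if she needs a slow indicator. Diluting GCaMP6s about fiftyfold greatly lowers the risk, but she must find out whether it can still be imaged.
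3. Record EEG, EMG and video for 24–48 hours every week in pilot mice and GFP controls. Start early, because seizures may begin at weeks two to four in implanted animals.
4. Calculate EEG power at 19–23 Hz in 5-second windows, stepped by 2 seconds. Flag excursions more than 2–3 standard deviations above baseline, and confirm each by eye.
5. Search the population fluorescence for very large events that build slowly, rise rapidly, hold a long plateau and decline. Short imaging sessions can miss seizures, so she still needs EEG.
6. Report affected mice and analyze them separately, including any already injected. Rising excitability can resemble learning, so compare trained mice with untrained mice at the same time after injection.

The evidence is limited and does not cleanly separate promoter, serotype and titer. Nor is GCaMP6f proven harmless, as some transgenic lines show epileptiform activity. Her pilot is the test of her own preparation.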